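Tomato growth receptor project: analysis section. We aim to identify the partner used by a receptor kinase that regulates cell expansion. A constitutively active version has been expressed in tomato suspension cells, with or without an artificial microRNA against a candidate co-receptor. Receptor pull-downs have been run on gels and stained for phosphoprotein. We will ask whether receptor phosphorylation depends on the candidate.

A faint phosphoprotein band could simply contain less receptor. Depleting a co-receptor can reduce accumulation even where catalytic inactivation boosts it. Evidence for this comes from overexpressed SOBIR1 in leaves, so we will measure the direction in tomato.

We will restain the gels for total protein, compare receptor amounts and calculate phosphoprotein signal divided by protein signal for each receptor band. Should abundance decline, we will label the knockdown inconclusive and compare dominant-negative with wild-type co-receptor in unsilenced cells. A reduced ratio at matched receptor abundance will indicate dependence on a functional partner.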